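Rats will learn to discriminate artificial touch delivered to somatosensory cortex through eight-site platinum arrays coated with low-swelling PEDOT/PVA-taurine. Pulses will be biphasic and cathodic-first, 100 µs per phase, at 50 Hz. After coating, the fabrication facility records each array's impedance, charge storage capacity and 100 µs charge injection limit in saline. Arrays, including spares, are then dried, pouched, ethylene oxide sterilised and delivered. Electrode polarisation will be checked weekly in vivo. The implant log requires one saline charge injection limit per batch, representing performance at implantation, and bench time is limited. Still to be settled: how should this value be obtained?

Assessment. The logged value must describe the coating as it enters the brain. The facility's measurement costs no bench time and uses the correct pulse width and medium, but it precedes drying, ethylene oxide exposure and storage. Whether it can be copied depends on how much those steps could alter fast charge transfer.

Low swelling limits the strain of drying and rewetting, making gross cracking or delamination less likely. It does not guarantee unchanged electrical behaviour. Drying and warm, humid sterilisation can tighten the PVA network and rearrange PEDOT relative to its sulfonate dopants, and ethylene oxide can react with groups in the gel. In 100 µs, small ions diffuse only about a third of a micrometre even in free solution, so the injection limit depends on hydrated pathways lying close to conducting polymer. Modest structural changes could thus shift it appreciably, in either direction, in a coating that looks intact. Such a shift is a risk, and none of the facility's earlier measurements can size it.

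The weekly polarisation checks cannot supply the missing number either. Protein adsorption and restricted ion transport in tissue can lower the limit severalfold relative to saline, obscuring any processing effect. Testing the arrays intended for surgery would compromise their sterility. The spares, however, have undergone the whole process, and eight sites on one array are a reasonable basis for a single batch entry, with the facility's records showing whether that array is typical. Voltage transients on eight sites should take about an hour, and repeating the impedance and storage capacity measurements would add nothing the log requires.

The value will therefore be measured on one sterilised spare per batch, close to implantation, after the same saline wetting that the implants receive. Cathodic-first biphasic pulses of 100 µs per phase will be increased to the facility's polarisation criterion, and the median across sites will be logged. This can be taken with reasonable confidence to represent performance at implantation.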